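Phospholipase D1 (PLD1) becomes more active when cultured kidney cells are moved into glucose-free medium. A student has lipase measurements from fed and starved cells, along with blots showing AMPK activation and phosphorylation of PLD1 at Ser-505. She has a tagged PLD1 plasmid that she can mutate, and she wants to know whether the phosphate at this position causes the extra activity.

Start from what the assay adds together. Resting cells with empty vector give the endogenous background, V. Wild-type enzyme contributes a further amount E, so W = V + E. An equally expressed mutant retaining a fraction f of basal function gives M = V + fE. Subtracting and dividing yields f = (M − V)/(W − V).

Now let starvation multiply the mutant's activity by s. Its contribution rises by fE(s − 1). That rise vanishes if s is one, meaning activation is blocked, but also if f is zero, meaning the enzyme is dead. You must therefore establish that f is near one, within replicate variation, before examining the response.

At Ser-505, the customary alanine reportedly abolishes basal activity, whereas glutamine prevents phosphorylation and preserves it. Use S505Q, and measure f yourself because the evidence is limited. Side-chain resemblance cannot supply f, so at an untested site, build both substitutions and measure each.

Finally, compare absolute activities and fold changes in fed and starved cells. A lost rise supports causation if AMPK still activates and the mutant's phosphorylation falls.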